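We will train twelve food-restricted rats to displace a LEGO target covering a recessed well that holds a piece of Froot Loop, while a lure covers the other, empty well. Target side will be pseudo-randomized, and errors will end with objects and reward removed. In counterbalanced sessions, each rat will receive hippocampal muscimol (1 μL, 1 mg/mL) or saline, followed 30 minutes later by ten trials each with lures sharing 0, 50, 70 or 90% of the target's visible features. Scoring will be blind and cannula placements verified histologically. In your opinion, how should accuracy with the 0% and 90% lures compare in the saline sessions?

My first question is whether the rats need to inspect the objects at all, since only the target covers food and they might smell it. To erase the similarity effect, odor would have to identify the correct side reliably before either object was moved. Here the food is a small, dry piece in a covered recess, repeated baiting should leave cereal odor around both wells, and an error ends the trial. The trained object is a much easier cue, so I expect smell to contribute little. A few probes with both wells baited would confirm that.

I also wonder about muscimol carrying over into saline sessions. Its effects last hours, so ordinary spacing of a couple of days should make that negligible.

That leaves the objects themselves. With the 0% lure, almost any feature identifies the target. With the 90% lure, most features are uninformative, and a rat approaching quickly can easily miss the few that differ.

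I therefore expect clearly higher saline accuracy with the 0% lure than with the 90% lure. As rough estimates, well-trained rats should score 85–95% on the distinct lure and 55–70% on the most similar, against chance of 50%, with the other lures falling between.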